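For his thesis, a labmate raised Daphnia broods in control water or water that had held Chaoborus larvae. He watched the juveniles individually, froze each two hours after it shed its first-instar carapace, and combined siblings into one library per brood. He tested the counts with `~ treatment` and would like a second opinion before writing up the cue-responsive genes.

His analysis is appropriate. Trouble arises when broods are collected by age late in an instar, because some may have reached premolt while others lag. If those sub-stages fall unevenly across treatments, molt genes masquerade as cue responses, and broods need matching by kkv and nvd1.

Here, however, every animal was frozen at the same short interval after its own observed molt. Both groups are therefore postmolt and already aligned. He should run ordinary quality checks, keep every sound library, and report fold changes and false discovery rates from the model he fitted.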